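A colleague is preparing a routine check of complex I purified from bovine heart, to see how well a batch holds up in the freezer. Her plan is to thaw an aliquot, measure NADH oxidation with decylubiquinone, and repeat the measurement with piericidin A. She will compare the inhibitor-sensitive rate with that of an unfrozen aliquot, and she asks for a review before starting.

Her plan is sound. NADH rates mislead when a preparation carries the alternative dehydrogenase NDH2, as purified Yarrowia complex I can. That enzyme supplies a piericidin-insensitive rate even when complex I is inactive, which is why Yarrowia assays use deamino-NADH. Her material comes from cattle, and mammals lack NDH2, so there is none to carry over.

She should go ahead with NADH, subtract the inhibited rate from the uninhibited rate for each aliquot, and report the thawed value as a percentage of the unfrozen one.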